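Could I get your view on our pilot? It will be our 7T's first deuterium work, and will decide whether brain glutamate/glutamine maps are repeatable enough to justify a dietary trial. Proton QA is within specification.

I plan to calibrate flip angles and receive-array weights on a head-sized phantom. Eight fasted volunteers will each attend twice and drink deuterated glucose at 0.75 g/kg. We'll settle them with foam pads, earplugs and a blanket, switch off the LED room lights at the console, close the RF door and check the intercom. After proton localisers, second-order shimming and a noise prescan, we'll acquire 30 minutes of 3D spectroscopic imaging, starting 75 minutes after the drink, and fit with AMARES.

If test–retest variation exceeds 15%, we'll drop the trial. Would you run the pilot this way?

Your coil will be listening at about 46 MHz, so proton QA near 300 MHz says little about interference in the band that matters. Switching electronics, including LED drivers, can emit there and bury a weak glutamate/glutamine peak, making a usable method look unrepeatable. Does switching off at the console actually remove their power? It may only set the light output to zero and leave the drivers running. The RF door cannot exclude noise that arises inside the room or enters on its wiring.

If that happens here, you would see clean proton localisers, noisy deuterium spectra and fitted amplitudes that wander between visits. With no earlier deuterium baseline, a raised floor in the prescan would pass for normal coil performance. Toggling the console switch could reassure you falsely, since the drivers would be live both ways. You might then read variation above 15% as a limit of the method and drop a workable trial.

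Whether your room is affected has to be measured. Before dosing anyone, have facilities identify the lighting breaker, keeping oxygen monitoring, ventilation, intercom and emergency lighting available. With the phantom loaded and door closed, record repeated deuterium noise scans at fixed gain and bandwidth with lights on, console off and breaker off. Unless console off proves equally quiet, keep the breaker off for every calibration, prescan and acquisition.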